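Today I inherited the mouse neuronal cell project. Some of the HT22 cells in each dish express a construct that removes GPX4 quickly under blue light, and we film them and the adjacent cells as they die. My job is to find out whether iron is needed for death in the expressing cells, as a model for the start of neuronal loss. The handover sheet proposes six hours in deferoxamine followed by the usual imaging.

What stands out is the speed of this trigger. Deferoxamine barely crosses membranes, so after sudden GPX4 loss it may shield adjacent cells while expressing cells die as usual. I cannot count on six hours of soaking to change that. I will use permeable 2,2′-bipyridyl at 100 µM from before illumination onward, tallying the two groups separately against vehicle. Survival of the expressing cells would point to iron dependence. Experience elsewhere is mixed, so I will keep a deferoxamine arm to see whether HT22 cells behave this way.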